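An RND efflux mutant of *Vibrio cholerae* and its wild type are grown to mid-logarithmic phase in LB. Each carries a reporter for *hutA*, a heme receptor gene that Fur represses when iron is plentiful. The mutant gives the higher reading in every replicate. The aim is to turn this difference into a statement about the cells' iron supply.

Approximate each gene's mutant-to-wild-type ratio as R = F × C, where F represents Fur derepression and C represents induction by the envelope stress regulator CpxR. For *hutA*, one measurement leaves two unknowns. Extra iron lowers both, since it switches Cpx off, as does abolishing siderophore synthesis.

Deleting *cpxR* from both strains fixes C at 1, exposing F. Measuring *irgA*, *tonB1* and *vibF* checks F independently. In LB, expect those ratios near 1, with *hutA* joining them after the deletion. That pattern means Cpx activation, without evidence of iron limitation in this medium.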